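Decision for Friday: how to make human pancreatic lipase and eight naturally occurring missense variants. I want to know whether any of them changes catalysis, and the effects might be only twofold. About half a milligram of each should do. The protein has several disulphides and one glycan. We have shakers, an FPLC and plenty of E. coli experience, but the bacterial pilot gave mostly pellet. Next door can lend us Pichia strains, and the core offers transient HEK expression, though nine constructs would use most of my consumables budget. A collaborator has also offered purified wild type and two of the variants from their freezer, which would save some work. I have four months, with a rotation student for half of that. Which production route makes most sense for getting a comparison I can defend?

I'd make all nine in Pichia. It secretes active human pancreatic lipase, handles the disulphides and makes repeat preparations affordable. Use the collaborator's proteins only for assay development, since differences in host or storage could produce twofold effects.

Pilot His-tagged wild type for the first month, starting with 250 mL at 25 to 28 °C and 0.5% methanol daily for three days. Buffer-exchange the medium, then run nickel and size exclusion. If that fails by week six, move everything to small-scale HEK.

Build every variant from the same wild-type gene and fix one expression temperature, even for poor producers, since codon usage and temperature may affect folding and apparent kcat. Have the student help prepare three independent clones per variant, with wild type in every batch. Assay with tributyrin, bile salt and excess colipase, and estimate active enzyme by orlistat titration so that misfolding doesn't masquerade as slower catalysis. Confirm any hits alongside wild type in HEK.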